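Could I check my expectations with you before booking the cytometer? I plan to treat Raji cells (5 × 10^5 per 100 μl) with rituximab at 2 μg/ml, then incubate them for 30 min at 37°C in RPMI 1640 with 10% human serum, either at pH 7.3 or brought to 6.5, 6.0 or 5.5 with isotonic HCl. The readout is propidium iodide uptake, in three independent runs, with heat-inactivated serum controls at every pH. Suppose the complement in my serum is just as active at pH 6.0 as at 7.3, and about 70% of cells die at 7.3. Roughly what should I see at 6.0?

With complement activity taken as equal, I need to ask whether anything else between antibody binding and propidium iodide uptake changes at pH 6.0.

My first thought is that acid could weaken rituximab binding. At 2 μg/ml you have about 13 nM antibody, or roughly 1.6 million molecules per cell against a few hundred thousand CD20 molecules, so the supply is ample. The concentration is only modestly above a dissociation constant of several nanomolar, though, so a severalfold loss of affinity would reduce coating and could lower killing. Is that likely? Stripping ordinary antibodies usually takes a pH near 3, and marked release at 6.0 generally requires a particularly pH-sensitive interface, often involving histidines. I have no good reason to expect that of rituximab, and bivalent binding should cushion a small change. Staining the heat-inactivated samples with anti-human IgG, against a no-rituximab control, would confirm the coating if you wanted to.

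I also wonder whether acid alone could kill the cells or distort the readout. Raji cells should tolerate 30 minutes at pH 6.0 with little loss of membrane integrity, and propidium iodide staining works well over this range. Direct damage would have to reach tens of percent to change the picture, whereas I would expect a few percent at most. It is more plausible at 5.5, and your matched heat-inactivated controls will reveal it.

So, on your assumption, I would expect roughly 70% propidium iodide-positive cells at pH 6.0, the same as at 7.3 within run-to-run variation, with the heat-inactivated controls near baseline. A large, reproducible fall would make me question the assumption of equal complement activity before blaming rituximab binding.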